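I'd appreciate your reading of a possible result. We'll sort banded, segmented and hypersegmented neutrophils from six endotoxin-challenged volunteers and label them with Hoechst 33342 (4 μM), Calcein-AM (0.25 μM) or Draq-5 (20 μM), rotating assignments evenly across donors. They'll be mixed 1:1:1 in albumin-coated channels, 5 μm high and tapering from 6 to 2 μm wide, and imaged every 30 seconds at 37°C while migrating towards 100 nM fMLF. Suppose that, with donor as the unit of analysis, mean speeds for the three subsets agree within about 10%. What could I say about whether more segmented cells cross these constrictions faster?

I first wonder about the dyes, since tracking assumes that labels leave mechanics alone. Hoechst and especially 20 μM Draq-5 could alter chromatin or motility. However, each subset receives each dye in two donors, so a general dye penalty balances out. To hide a real advantage, the dyes would have to largely abolish the benefit of segmentation, and I think that unlikely when the lobes remain and a third of the observations use calcein.

I also ask whether these channels challenge the nucleus. Constriction assays rely on it being a stiff obstacle, but even banded neutrophils have soft nuclei. The narrowest section, about 10 square micrometres, requires deformation yet is passable for them. That limits extrapolation to tighter pores, and a whole-channel mean could dilute a brief delay at the tip, but the comparison of overall passage remains valid.

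I would say that more segmented neutrophils did not cross these channels appreciably faster under these conditions. I'd report the donor-paired differences with confidence intervals, which determine how large an advantage you can exclude. The result argues against a substantial overall speed benefit in this geometry, while leaving room for a small one or for an advantage in tighter gaps.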